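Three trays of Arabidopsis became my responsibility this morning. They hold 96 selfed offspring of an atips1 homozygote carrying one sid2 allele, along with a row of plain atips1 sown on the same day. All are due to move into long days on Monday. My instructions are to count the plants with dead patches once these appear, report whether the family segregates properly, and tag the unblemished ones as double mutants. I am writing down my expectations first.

A quick report would claim that induction partly failed and would put the wrong tag on about two thirds of the clean plants. Both errors come from treating sid2 as recessive here. In atips1, losing one SID2 copy can be enough to stop lesions.

I should therefore expect roughly 24 lesioned plants, 48 clean heterozygotes and 24 clean double mutants. The recessive model would predict 72 lesioned.

On Monday I will move the control row with the trays and give it identical light. If it forms lesions reliably, escapes become a poor explanation for a clean majority. I will then calculate chi-square, the sum of (observed − expected)²/expected, against both 72:24 and 24:72, rejecting a ratio above 3.84.

The tags must wait for PCR. I will type all the clean plants and tag only sid2 homozygotes, since heterozygotes would give lesioned offspring. I will also type lesioned plants, which should have two working copies. Support for this dominance is limited to one allele combination, so the appearance of my own heterozygotes will be the deciding evidence.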